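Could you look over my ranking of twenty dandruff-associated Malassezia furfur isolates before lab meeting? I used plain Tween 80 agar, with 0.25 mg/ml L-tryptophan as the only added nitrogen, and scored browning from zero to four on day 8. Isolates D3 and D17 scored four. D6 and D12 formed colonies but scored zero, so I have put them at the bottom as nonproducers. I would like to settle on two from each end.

What stands out is that both zeros come from plain Tween 80 agar at just 0.25 mg/ml tryptophan. Some capable isolates barely colour under those conditions. You have removed competing nitrogen, but browning also responds to a separate carbon source and to sulfate or sulfide. Adding cysteine or methionine would not substitute.

Redo the ranking on minimal medium containing, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Supply tryptophan at 0, 0.1, 0.25 and 0.5 mg/ml and incubate at 30 °C. Photograph on days 4 and 8, ranking unsaturated colour against zero-dose and uninoculated controls.

If D6, D12 or others stay pale, try peptone-free mDixon for about ten days. Neither base is proven better, and browning on either disproves the nonproducer label. Finally, divide each finalist's blank-corrected supernatant OD400 by its broth OD600, and verify the indoles by LC-MS. At lab meeting, present the current order as provisional.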